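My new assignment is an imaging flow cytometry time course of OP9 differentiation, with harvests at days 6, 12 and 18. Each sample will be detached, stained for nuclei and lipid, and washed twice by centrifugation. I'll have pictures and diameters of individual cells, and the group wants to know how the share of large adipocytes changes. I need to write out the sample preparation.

Before removing any wash liquid, I must find where the adipocytes go at each time point. I'll spin a little suspension at our usual setting and look for lipid-rich cells with nuclei at the surface, in the supernatant and in the pellet. A well-mixed portion left unspun will give me reference counts and sizes for spotting losses.

For day 6, I expect every stage in the pellet and no floating layer. Skimming, as one does for tissue adipocytes, would fail.

I can't extend that to days 12 and 18, because the behaviour of longer-induced OP9 isn't established. Some other cultures, including human marrow stromal cells, yield floating adipocytes. If my later samples do, pellet-only washes would remove them and make differentiation seem to stall.

When scoring images, I'll use diameter and droplet appearance together, since plenty of small OP9 cells take up lipid stain.

My protocol will retain the pellet at every harvest. Wherever adipocytes also turn up above it, I'll collect and wash them and recombine everything before imaging.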